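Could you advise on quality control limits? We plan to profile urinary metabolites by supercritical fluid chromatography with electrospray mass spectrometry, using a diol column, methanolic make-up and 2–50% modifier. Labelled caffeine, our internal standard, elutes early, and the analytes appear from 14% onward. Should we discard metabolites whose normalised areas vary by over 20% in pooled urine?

Look first at your divisor, which is measured apart from everything it corrects. When a reference changes independently, the targets take the blame. Similarly, a gene can look unresponsive to added transfer RNA because its control reporter rose too.

Your standard emerges in mostly CO2, where areas can swing widely, probably from spray pulsing, despite make-up and stable retention. Your filter could therefore reject well-measured metabolites.

Raise the start to about 10%, just under your first analyte. Evidence for this is preliminary, so compare raw and normalised scatter across six spiked-pool injections at each start. Check early resolution, and switch to a labelled standard eluting among the analytes if caffeine joins the front or still worsens precision. Then apply your cutoff.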